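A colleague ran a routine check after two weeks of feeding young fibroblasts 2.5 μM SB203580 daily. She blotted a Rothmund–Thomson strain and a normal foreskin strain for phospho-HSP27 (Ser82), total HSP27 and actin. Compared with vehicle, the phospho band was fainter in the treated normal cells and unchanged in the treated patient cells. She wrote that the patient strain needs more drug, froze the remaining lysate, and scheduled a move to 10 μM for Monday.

The dose should stay where it is, because this blot does not show that p38 is still active. Ser82 can be phosphorylated independently of p38 and MK2, and in Rothmund–Thomson fibroblasts it can persist when the inhibitor is working. The foreskin cells cannot vouch for the marker in another strain. Quadrupling the concentration would also invite off-target effects.

She should thaw the lysates and blot for total MK2, the immediate substrate of p38, with vehicle and drug in neighbouring lanes. The gel must resolve 45–50 kDa cleanly, and actin should give way to a more distant loading control. If the patient vehicle sample shows a doublet and the treated sample retains only the faster band, activated MK2 is gone and 2.5 μM has done its job. If the slower band remains, she should examine the stock and feeding log. If vehicle shows no doublet, the question stays open.

Persistent phospho-HSP27 is only thinly documented in this syndrome, so her own MK2 blot should decide. Phospho-p38 would not help, as it can even rise under this drug.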